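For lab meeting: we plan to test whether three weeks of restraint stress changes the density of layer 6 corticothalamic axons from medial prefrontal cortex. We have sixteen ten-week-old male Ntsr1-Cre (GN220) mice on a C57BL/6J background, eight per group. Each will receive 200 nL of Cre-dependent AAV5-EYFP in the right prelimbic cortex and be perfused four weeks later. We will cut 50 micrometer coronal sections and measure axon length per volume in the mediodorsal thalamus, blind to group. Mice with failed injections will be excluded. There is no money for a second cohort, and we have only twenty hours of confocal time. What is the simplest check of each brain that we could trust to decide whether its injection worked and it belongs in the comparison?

Could I simply accept any brain with EYFP at the injection site? That would be quick, but fluorescence requires both successful delivery and Cre in the cells that received the virus.

Are timing or serotype likely to let me down? Probably not, since AAV5 transduces cortical neurons well and four weeks is normally enough to fill their thalamic axons. Could I use thalamic fluorescence as the check? No, because that is my outcome, and excluding dim brains could discard a real effect of stress.

Do I know that this line expresses Cre in prelimbic layer 6? Nothing in the plan establishes it. GN220 labels corticothalamic neurons well in sensory cortex, but its coverage varies by region and may be sparse in medial prefrontal cortex. A perfect injection might then look like a miss. Worse, one that spread into neighboring cortex with more Cre might look like a success, and I would preferentially keep mice with the wrong axons labeled. Blinding would not prevent that.

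Would a co-injected, Cre-independent marker solve this? It would distinguish failed delivery from absent Cre, but only after all sixteen mice were spent. I need that answer before surgery, and the cheapest source is a Cre immunostain on one spare adult carrier, with its somatosensory cortex as the positive control. If there is no spare, I would give up one of the sixteen.

What would I then need from each experimental brain? I would need the location of its labeled cell bodies, which a widefield microscope can show without using any confocal time.

So I would image every third section through the injection site with DAPI, blind to group and before viewing the thalamus. I would include a brain if it has a clear band of EYFP cell bodies in prelimbic layer 6, with a preset share, say 80 percent, inside prelimbic boundaries. My one precaution is the advance Cre stain. I think sparse prelimbic expression is more likely than not, and if the stain shows that, I would change the labeling strategy before injecting the cohort. If Cre is plentiful there, I would trust the widefield check.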